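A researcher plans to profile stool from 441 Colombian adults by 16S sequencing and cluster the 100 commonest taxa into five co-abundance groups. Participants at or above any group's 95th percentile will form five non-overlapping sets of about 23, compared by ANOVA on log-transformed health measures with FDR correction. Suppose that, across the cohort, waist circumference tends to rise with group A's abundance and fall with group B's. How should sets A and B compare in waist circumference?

Let's draw waist circumference against each group's abundance, with A sloping up and B sloping down. Our sets come from the right-hand ends of those plots. Could choosing extremes create a misleading difference? In general, tails can exaggerate a trend or depart from it, but here we already know the cohort-wide directions, and we select on microbiota without looking at waists. Reversing the order would require a marked bend in the tails, which nothing given suggests.

Next we ask what else differs between the sets. Age, sex, city and diet may not balance, so we can't assume that they cancel. However, any systematic influence they have is already part of the cohort trends, and so mainly limits causal interpretation. Chance imbalance among 23 people adds noise without favouring a reversal. Relative abundances also mean that people rich in A tend to have less B, which reinforces the contrast.

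For a rough size, the top 5% sit about two standard deviations above average. Illustrative correlations of +0.15 and −0.15 would separate the sets by about 0.6 standard deviations of waist circumference, perhaps 7 cm, against a standard error of about 0.3 standard deviations. The direction would usually be right, although significance after FDR correction would not be assured.

We should expect set A to have a larger mean waist circumference than set B, expressed as a higher geometric mean after log transformation. That gap describes the extremes and will be larger than the difference between more typical participants.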